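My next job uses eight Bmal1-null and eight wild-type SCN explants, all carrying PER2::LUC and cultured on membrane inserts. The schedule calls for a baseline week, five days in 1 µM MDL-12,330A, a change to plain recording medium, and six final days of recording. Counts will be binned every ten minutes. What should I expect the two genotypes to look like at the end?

Both groups get one opportunity to restart, yet they keep time differently. One has a clock in each cell, while the other gets its rhythm from cells interacting. When an oscillation depends on a network, lifting a prolonged block doesn't always bring it back, and tissue with its own cellular clocks can be a poor guide. Leftover inhibitor might be enough to hold such a network down, or it might need a further stimulus. Neither explanation is established.

I therefore expect prompt rhythms in the wild types and mostly arrhythmic traces in the mutants. On this schedule, I'd be tempted to write that the drug permanently disables the mutant network.

That would be premature. With this inhibitor, almost all Bmal1-null slices need a second washout before they cycle again, though the observation is qualitative and covers only this dose. I'll treat the six days as an interim recording, then lift every insert into a new dish with 1.2 mL of warm, drug-free medium and 0.1 mM luciferin. I'll record at 36 °C for at least another week. Recovery will mean repeated peaks at intervals resembling that slice's baseline, however far from 24 hours, and I'll report the fraction recovering after each washout.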